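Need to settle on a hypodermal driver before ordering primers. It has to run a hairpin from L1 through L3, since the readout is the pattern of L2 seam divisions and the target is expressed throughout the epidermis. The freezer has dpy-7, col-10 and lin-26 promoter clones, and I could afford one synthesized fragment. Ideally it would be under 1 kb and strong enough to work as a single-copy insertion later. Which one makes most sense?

Spend the synthesis on dpy-7syn1, a dpy-7 variant with two altered GATA sites that restrict it to the hypodermis. Native dpy-7 is weakly active in dividing seam cells, so it risks knocking down your target in the very cells you're scoring. The usual dpy-7 fragment is only a few hundred base pairs, is active from late embryogenesis through the larval stages, and works at single copy. Its activity pulses with the molts, but the early start gives knockdown time to build before L2.

Start in an ordinary background, since a dpy-7syn1 hairpin can silence hyp7 without visibly affecting the seam. Hairpins do spread in some setups, so check with reporters, and retest in sid-1 if the seam dims.

The alternatives are better in particular cases:

- Choose col-10 if dpy-7syn1 proves too weak. It is a strong larval epidermal driver, but check its seam activity and your clone's size.
- Choose lin-26 only if you need earlier embryonic knockdown. Its regulatory region is larger and, depending on the fragment, also active in glia or somatic gonad.
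- Add srf-3 intron 1 with a minimal pes-10 promoter if you also want seam knockdown.

Confirm the dpy-7syn1 sequence before ordering primers, and make the promoter swappable. Start with arrays at about 10 to 20 ng/µl, keep three lines, and include a GFP hairpin control to confirm that hyp7 dims by late L1 while the seam stays bright through L3. Score the real hairpin with a marker it cannot target. Recheck knockdown after moving to single copy, since the dose will drop.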